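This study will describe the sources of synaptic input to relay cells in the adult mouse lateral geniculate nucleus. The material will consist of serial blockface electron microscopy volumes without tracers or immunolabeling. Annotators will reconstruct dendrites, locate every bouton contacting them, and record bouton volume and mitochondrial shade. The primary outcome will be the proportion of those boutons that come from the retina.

**Rationale.** Volume and mitochondrial shade cannot establish origin in this material. F2 boutons, which are terminals on the dendrites of inhibitory interneurons, overlap retinal boutons in volume. Roughly half have mitochondria that are not clearly dark, and some of those are pale. Flattened vesicles and symmetric synapses can be unresolvable, so classification will rest chiefly on whether a bouton receives a synapse.

**Classification.**

1. All boutons with pale or ambiguous mitochondria will become candidates. No size threshold will apply, because it would discard many small pale boutons without cleanly separating the classes.
2. Each candidate will be examined in every consecutive section that contains it.
3. A synapse will be recorded only where parallel membranes and vesicles docked on the sending side are present in at least two adjacent sections. This keeps the adhesion junctions often found on retinal boutons from being scored as inputs.
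4. Candidates that both make and receive synapses will be classified as F2, irrespective of mitochondrial appearance.
5. Candidates that cross the volume boundary with no observed input will be listed as unresolved, since an input could lie outside the images.

**Local check.** Results are not consistent across laboratories, so the effect of screening will be measured in these volumes. One set of fully contained boutons will be drawn from dendrites bearing triads, in which a retinal bouton contacts a relay dendrite and an F2 bouton that contacts that same dendrite. The retinal fraction will be calculated from pale mitochondria alone and again after an independent scorer reclassifies boutons receiving synapses as non-retinal. If the difference would affect the study's conclusion, we will try tracing the remaining candidates to their parent processes and excluding those from interneuron dendrites.

**Reporting.** F2 and unresolved boutons will be tabulated separately. Pale boutons that pass the screen will form the numerator of the primary outcome, which will be published as the putatively retinal fraction.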